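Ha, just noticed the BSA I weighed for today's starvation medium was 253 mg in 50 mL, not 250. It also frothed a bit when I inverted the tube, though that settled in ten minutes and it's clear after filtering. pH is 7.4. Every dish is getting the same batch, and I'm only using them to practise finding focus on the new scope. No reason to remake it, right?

Right, there's no reason to remake it. You have 5.06 mg/mL rather than 5.00, a difference of just 1.2%, which would be fine even for a real starvation experiment. BSA froths readily, and a clear solution at pH 7.4 is just what you want. Keep the remainder in the fridge and go ahead.

Starved cells can be flat and faint, so start at 10x in phase contrast if you have it, or close the condenser aperture a little in brightfield. If you struggle to find them, focus on a pen mark on the underside of the dish, then move slowly up to the cells.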